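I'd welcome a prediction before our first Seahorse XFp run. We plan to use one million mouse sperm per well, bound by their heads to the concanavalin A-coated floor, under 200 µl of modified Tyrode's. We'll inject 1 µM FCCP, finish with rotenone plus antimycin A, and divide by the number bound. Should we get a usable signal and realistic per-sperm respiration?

Non-mitochondrial oxygen use is the common worry, but your last injection lets you subtract it. I would also ask whether the cells you count are the ones being read, since a probe that samples a small space misses whatever drifts elsewhere. The XFp encloses just 2 µl at the bottom of the well. With free swimmers, that captures 1%, so they require about eight million per well and a divisor based on the chamber's contents.

That loss depends on the sperm spreading up into the medium, however. Yours are anchored to the floor, where the chamber forms, so the liquid above takes none of them out of the reading. Around one million is the normal load for this arrangement.

Expect a clear basal rate, a rise with FCCP and a steep fall with the inhibitors. Keep your load, and divide by the number bound as you intended.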